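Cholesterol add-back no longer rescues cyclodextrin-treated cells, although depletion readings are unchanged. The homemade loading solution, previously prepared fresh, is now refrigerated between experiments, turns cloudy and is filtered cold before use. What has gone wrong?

You are most likely filtering out the cholesterol. The cloudiness suggests it has precipitated during cold storage, so the filtrate contains underloaded cyclodextrin, which delivers little cholesterol and may extract more.

Go back to making it fresh. A usual preparation is 5 mM MβCD in serum-free medium, added to a dried cholesterol film at roughly a 10:1 molar ratio. Sonicate, shake overnight at 37°C, filter warm and keep it warm until use that day. Apply it for 30 to 60 minutes, or follow your previous successful conditions.

To confirm, compare fresh and cold-filtered solutions on the same batch of depleted cells, measuring cholesterol in both solutions and in the cells after add-back. If fresh solution also fails to reload them, replace the cholesterol stock, which oxidises with age, or try a commercial water-soluble complex, dosed by its cholesterol content.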